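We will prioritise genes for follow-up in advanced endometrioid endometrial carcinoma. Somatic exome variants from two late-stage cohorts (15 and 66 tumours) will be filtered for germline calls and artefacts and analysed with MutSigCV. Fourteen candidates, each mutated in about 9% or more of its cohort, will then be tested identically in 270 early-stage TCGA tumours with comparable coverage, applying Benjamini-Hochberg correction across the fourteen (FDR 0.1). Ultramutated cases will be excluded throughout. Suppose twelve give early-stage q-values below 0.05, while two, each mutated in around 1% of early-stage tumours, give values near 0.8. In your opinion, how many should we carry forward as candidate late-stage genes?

The early-stage comparison separates genes that are under selection throughout this cancer from those that may matter mainly in advanced disease. The twelve with q-values below 0.05 clear the chosen threshold comfortably. They may well be drivers, but they are already significantly mutated in early tumours, so they do not meet the late-stage criterion.

The other two need more thought, because a nonsignificant result can simply reflect too little power. For that to be the explanation here, the early-stage set would have to be too small or too poorly covered to reveal mutations occurring at the late-stage rate. It is neither. At 9%, we would expect roughly 24 mutated tumours among 270, whereas 1% is about three. Coverage is comparable, the analysis is identical, and ultramutated cases are excluded on both sides. The same test also detected twelve other genes, and q-values near 0.8 are nowhere near the cutoff. These two really are uncommonly mutated in the early-stage set.

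Their late-stage frequencies are less precise, since they rest on roughly six or more tumours in the larger cohort, or as few as two in the smaller. That is normal for nominating candidates, and follow-up in further advanced tumours will establish how strong the enrichment is.

We should carry forward two genes, those mutated in around 1% of early-stage tumours.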